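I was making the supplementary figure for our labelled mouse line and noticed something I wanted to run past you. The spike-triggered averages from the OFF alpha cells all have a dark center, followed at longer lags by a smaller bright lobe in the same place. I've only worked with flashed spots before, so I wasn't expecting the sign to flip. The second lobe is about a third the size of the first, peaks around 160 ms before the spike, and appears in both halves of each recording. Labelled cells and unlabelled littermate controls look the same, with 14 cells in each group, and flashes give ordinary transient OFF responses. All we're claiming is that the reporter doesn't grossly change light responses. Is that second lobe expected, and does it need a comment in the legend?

Yes, that second lobe is expected. OFF alpha cells typically have biphasic temporal filters, and an opposite lobe a third the size of the first, peaking around 160 ms before the spike, is unremarkable.

The spike-triggered average shows the stimulus that tends to precede a spike, so yours says the cell fires best when the center goes from brighter to darker. It doesn't imply an ON response. It also fits your flashes: the step response is roughly the running integral of the filter, so the later lobe cancels part of the first and helps make the response transient.

It needs no explanation in the legend, though one word will orient readers: "OFF alpha cells from labelled mice and unlabelled littermates showed similar biphasic temporal filters (n = 14 cells per group)." Add the number of animals and the mean light level, since filters become slower and less biphasic in dim light.

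For the figure, I'd overlay the two groups' peak-normalized time courses as mean and SD, and mark the spike at time zero. Keep the flash responses alongside in spikes per second, because normalizing hides amplitude differences. If you want a number to quote, time to peak or the ratio of the two lobes will do. What you have supports your claim as it stands.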